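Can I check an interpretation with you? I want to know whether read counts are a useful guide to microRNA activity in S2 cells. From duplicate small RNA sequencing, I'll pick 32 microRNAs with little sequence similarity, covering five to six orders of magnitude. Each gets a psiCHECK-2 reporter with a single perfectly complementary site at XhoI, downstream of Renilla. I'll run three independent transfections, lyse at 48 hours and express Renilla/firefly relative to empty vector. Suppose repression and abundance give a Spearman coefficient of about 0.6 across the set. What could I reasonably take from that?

I'll follow a microRNA from the cell to each number. To become a read, it must survive extraction, ligation and amplification. Ligation preferences can shift counts tenfold or more, which swaps neighbours but cannot scramble five to six orders of magnitude.

To repress Renilla, it must enter an Argonaute and find the reporter. Most fly microRNAs enter Ago1, whereas Ago2 cleaves perfect sites much more efficiently. Sequencing pools both, so equally abundant microRNAs can repress quite differently. That could explain considerable scatter, but it is part of what you are testing.

At the reporter, could the insert or its junctions recruit another microRNA? An accidental seven-nucleotide match would need an abundant partner, and a lone seed site usually represses weakly. Many constructs would have to be strongly affected to alter the overall correlation, which is unlikely.

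I would take 0.6 to mean that read counts are a useful but coarse guide to activity, measured as repression of a perfect site in S2 cells. With 32 microRNAs, the 95% interval is roughly 0.3 to 0.8. More abundant microRNAs generally repress more, but counts will not reliably rank similarly expressed ones or predict the repression of particular natural targets.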